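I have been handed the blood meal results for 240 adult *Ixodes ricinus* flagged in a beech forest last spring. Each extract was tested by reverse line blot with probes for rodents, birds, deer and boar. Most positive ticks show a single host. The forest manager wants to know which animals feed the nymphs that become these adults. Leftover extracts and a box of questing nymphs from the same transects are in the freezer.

My first thought is to call each detection the nymphal meal, but these adults have fed twice. Larval host DNA can survive both molts and turn up about as often as nymphal host DNA, sometimes alone. A vole-only adult might have fed on a vole as a larva and then on a deer that the assay missed.

I will therefore label every adult detection "larval or nymphal meal, stage unresolved," however strong the signal. Two hosts may be two real meals, so both stay if negative controls are clean and cross-hybridization is excluded.

The frozen nymphs have fed only once and can give me larval hosts. I will run all extracts in triplicate, count each host once per tick, and divide its detections by all host detections, separately for each stage. To answer the manager, I need independent evidence, such as nymphs removed from animals.

The evidence for carryover is thin and differs between laboratories, so it may not hold here. I should check by testing adults reared on different blood at each stage.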